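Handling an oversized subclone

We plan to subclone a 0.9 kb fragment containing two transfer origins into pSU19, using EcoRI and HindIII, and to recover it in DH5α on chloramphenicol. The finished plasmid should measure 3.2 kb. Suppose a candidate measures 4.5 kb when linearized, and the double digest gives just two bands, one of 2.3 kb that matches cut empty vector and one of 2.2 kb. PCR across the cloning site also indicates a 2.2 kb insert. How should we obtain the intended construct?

1. **Assign the extra length to a fragment.** Paired-oriT pSU19 clones can acquire IS10 upstream of cat under chloramphenicol selection, which produces a backbone of about 3.5 kb and a normal insert. Here the backbone is still 2.3 kb. The insert accounts for the whole excess, since 2.2 minus 0.9 is 1.3 kb, and the PCR agrees. Ordinary insert troubleshooting is therefore the right course, whatever the added DNA proves to be.

2. **Sequence inward from both sides of the cloning site.** The reads will show the junctions and help distinguish a wrong fragment, a co-ligated piece, a duplication or an insertion within the cloned DNA. Add an internal primer if they do not meet, choosing a site outside the repeated origins so that it binds only once.

3. **Check the source fragment on a gel.** If the donor digest or PCR product already contains a 2.2 kb species, repeating the ligation with that material may reproduce the error.

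4. **Digest several sibling colonies.** A correct clone may already be on the plate, and finding it is quicker than rebuilding. Include cut empty vector so that the bands are easy to assign.

5. **Rebuild if no sibling is correct.** Digest the source to completion, gel-purify the 0.9 kb band, and ligate it to doubly cut vector at about three insert molecules per vector molecule. Purification removes competing fragments, and a modest ratio limits multiple inserts.

6. **Recover the new clones on 10 µg/ml chloramphenicol.** This is the standing dose for paired-oriT constructs because it protects the backbone. The repair of this clone comes from the work on its insert.

7. **Confirm the replacement by digest and sequencing.** Correct length alone does not establish identity.

Discard the oversized candidate and bank a clone with 2.3 kb and 0.9 kb bands and the intended sequence.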